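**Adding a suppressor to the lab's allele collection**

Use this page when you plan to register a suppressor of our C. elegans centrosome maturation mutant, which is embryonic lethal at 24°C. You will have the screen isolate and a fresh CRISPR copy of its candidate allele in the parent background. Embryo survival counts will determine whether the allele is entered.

1. Count survivors at 24°C beside the unedited parent. Clear rescue is sufficient. Weak rescue is inconclusive, because a genuine suppressor can appear almost inactive when remade.
2. If rescue is unclear, repeat with both strains near 23.5°C, measured at the plates. This small drop can uncover suppression, though the evidence is one allele and your best offset may differ.
3. Judge against the parent at the same temperature, as cooling may benefit it too. For alleles that lower survival alone, judge against the two single mutants' surviving fractions multiplied together.

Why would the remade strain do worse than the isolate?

That remains unsettled. The isolate may contain additional helpful variants, or the remade strain may have a harmful change from editing or its stock. An independent edit checks only for an editing accident. These steps are useful either way.

4. Before refusing an allele, revert it in the isolate and compare with the intact isolate at 24°C, to see whether rescue depends on it.
5. Register alleles that clearly rescue only when cooler as partial suppressors. Of those failing both temperatures, retain only the ones whose reversion ends or clearly reduces rescue.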